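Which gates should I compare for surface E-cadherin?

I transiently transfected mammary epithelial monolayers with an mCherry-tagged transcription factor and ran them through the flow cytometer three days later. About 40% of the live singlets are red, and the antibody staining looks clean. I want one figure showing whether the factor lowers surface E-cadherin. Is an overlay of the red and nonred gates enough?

You also need separate mCherry-only wells, transfected equally efficiently and acquired with identical settings. Your nonred cells spent three days beside expressing cells. If they lost more E-cadherin than the red cells did, your overlay would suggest an increase even though the culture's level fell.

For each independent transfection, calculate test minus control mean fluorescence for all live singlets, then for the nonred gate, then for the red gate. Lead with the first difference. Nonred cells may be former expressers, so confirm any neighbor effect by coculturing labeled, never-transfected cells.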